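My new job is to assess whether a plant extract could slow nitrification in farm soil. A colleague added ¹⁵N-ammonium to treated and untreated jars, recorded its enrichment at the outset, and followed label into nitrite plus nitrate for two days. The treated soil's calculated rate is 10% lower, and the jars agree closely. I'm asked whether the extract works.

Ordinarily I'd divide product accumulation by starting enrichment, but that ignores the unlabeled ammonium that mineralization keeps supplying. If the extract speeds this supply, nitrifiers working at an unchanged pace will make less labeled product. That could easily account for 10%, and every treated jar would agree. I'll repeat the assay, extract ammonium at four times including zero, and measure its ¹⁵N fraction. Then I'll use rate = labeled product slope / time-averaged fraction. Unless the decrease persists after that correction, I can't call the extract an inhibitor.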